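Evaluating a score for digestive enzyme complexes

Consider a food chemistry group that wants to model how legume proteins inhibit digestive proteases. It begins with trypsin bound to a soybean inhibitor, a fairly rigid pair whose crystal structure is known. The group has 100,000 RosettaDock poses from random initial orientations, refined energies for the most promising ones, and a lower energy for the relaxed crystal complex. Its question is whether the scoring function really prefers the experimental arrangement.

Such poses arise from brief searches that seldom travel far from their initial placements. Deeper incorrect funnels can therefore go unseen, flattering a faulty function. Polishing leading clusters or comparing half-runs cannot exclude them.

The remedy is to generate rivals by low-resolution, rigid-body replica exchange, in which heating frees the inhibitor and cooling lets it bind elsewhere. Run four independent three-temperature simulations, discard the hottest level and interchain scores above +10, and refine the remainder and the native alike. The function passes, provisionally, only when the searches converge with the native basin clearly deepest.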